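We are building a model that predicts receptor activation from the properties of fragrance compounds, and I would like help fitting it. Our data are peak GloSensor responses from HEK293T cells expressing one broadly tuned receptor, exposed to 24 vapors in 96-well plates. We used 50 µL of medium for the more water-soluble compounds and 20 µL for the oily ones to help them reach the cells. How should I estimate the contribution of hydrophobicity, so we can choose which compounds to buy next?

First repeat the oily compounds in 50 µL, alongside the soluble ones at that same volume. At present, hydrophobicity and medium depth change together, so your model could blame chemistry for a handling effect. Wells holding 20 µL tend to yield around a third of the signal, and oily odorants are not spared. Reasoning from transport gets the direction wrong because it ignores how well the cells and reporter function in so little liquid.

Next, subtract the matching unstimulated trace from each new trace and take the maximum difference. Collect at least three independent experiments and fit those values against hydrophobicity and your other descriptors. Be wary of fold changes, which a dim baseline can inflate.

Leave the old 20 µL values out of the fit. Support for the size of the penalty is too limited to supply a correction factor. You can gauge it locally by running one soluble and one oily compound at both depths.

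Hold the purchase until you have refitted, since the current data could steer you away from good hydrophobic agonists.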